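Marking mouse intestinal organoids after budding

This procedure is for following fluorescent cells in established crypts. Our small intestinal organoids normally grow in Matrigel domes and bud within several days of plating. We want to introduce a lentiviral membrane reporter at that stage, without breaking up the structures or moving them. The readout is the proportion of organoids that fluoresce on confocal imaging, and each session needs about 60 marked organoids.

1. Plan to embed in Matrigel mixed with alginate microgels from the start. Set Matrigel alone admits almost no lentiviral labeling. The mixture largely removes that barrier, even though Matrigel fills its gaps and bulk alginate has a tight mesh. The reason is not established.
2. Prepare 0.5 wt% alginate with 0.1 wt% calcium carbonate. Add acetic acid dropwise at 1:500 and stir overnight at 1,000 rpm. The acid releases calcium, which crosslinks the alginate.
3. Blend for one minute, strain through 100 µm and pellet at 20,000g for 20 minutes to collect small particles. Neutralize and equilibrate through two overnight medium exchanges so cells tolerate them, then pellet again.
4. Combine packed slurry and Matrigel 1:1 at 4 °C. Do not increase the alginate, because crypts become shorter and wider. Microgels at 1 wt% stiffen the matrix, and a 2:1 ratio slows stress relaxation.
5. Seed at a consistent, shallow depth, since deep organoids grow poorly. Set at 37 °C for 5–10 minutes and culture until budding.
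6. Add vector to the medium in a small pilot of doses and exposure times. Include pure Matrigel, suspension-transduced and vector-free controls to check the barrier, vector activity and background. Roughly 80–90% positive organoids is a starting expectation, but it rests on breast cancer organoids and one reporter, so verify it for intestine.
7. After a few days, score positive organoids and labeled cells within each across depths, because labeling may be patchy. If only suspension labeling works, check dose, depth and microgel preparation.
8. Divide the target by imageable organoids per well times your positive fraction. With 25 per well and 0.8, obtaining 60 takes three wells.
9. If uniform labeling becomes essential, transduce in suspension and select before embedding, since delivery through gel does not guarantee it.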